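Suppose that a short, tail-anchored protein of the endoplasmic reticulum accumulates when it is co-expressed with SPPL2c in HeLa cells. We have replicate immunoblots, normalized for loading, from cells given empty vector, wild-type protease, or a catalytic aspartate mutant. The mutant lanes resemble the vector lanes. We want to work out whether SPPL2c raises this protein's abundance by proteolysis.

A band's intensity reflects everything the protease does to the target, and the catalytic aspartates can serve both cleavage and protective binding. As a simple model, write the wild-type level as V + C + B, where V is the vector level, C is the gain from cleavage, and B is the gain from binding alone.

An inactive mutant removes C and keeps some fraction f of B, giving V + fB. Its retained effect is therefore

R = (mutant − vector)/(wild type − vector) = fB/(C + B).

Thus R can be zero because B is zero or because f is zero. Only the first implies proteolysis. Changing either aspartate can push f toward zero, even with normal expression and localization. We need an inactive mutant with f near one, and the procedure follows from that need.

1. Keep both aspartates and alter the PAL motif, choosing a normally expressed, correctly localized variant. Run it with vector, wild type, both aspartate mutants, and an active mutant altered near an aspartate to control for local damage.

2. Assay all constructs on a known substrate, to confirm which ones have lost C.

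3. Estimate R with its uncertainty across replicates. A wide interval that includes one does not demonstrate retention.

4. Gauge f by co-immunoprecipitation, corrected for recovered target, using the related ER protease SPP as a specificity control.

5. Combine the measurements. Any inactive mutant with R near one makes C negligible. If that is the PAL mutant, and the aspartate mutants lose effect and binding, active-site protection is favored. If all bind but give R near zero, B is small and proteolysis is favored. If none binds, B remains unknown.

6. Probe occupancy by asking whether the target inhibits cleavage by SPPL2c but not SPP. Check mRNA, ideally turnover, and then endogenous proteins, since the model establishes neither stabilization nor physiological relevance.

Such protection has been inferred for only one partner, without a structure, so binding must be measured for each new one.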